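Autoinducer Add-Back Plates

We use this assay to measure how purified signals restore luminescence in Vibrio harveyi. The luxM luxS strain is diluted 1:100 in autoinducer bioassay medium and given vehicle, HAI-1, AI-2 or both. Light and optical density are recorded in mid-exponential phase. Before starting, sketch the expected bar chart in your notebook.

The reading comes before much CAI-1, this strain's remaining signal, should have accumulated.

1. Draw HAI-1 alone at about 0.1% of AI-2. A half-height bar overlooks the empty receptors, which keep phosphorylating the common relay and suppressing light.
2. With AI-2 at 0.1–0.25 µM, draw the mixture about twice as high as AI-2, because two kinases are now restrained.
3. Sketch overnight results separately, because native CAI-1 may then assist HAI-1.
4. Check both sketches with early and late readings, since laboratories disagree and CAI-1's role is unproven.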